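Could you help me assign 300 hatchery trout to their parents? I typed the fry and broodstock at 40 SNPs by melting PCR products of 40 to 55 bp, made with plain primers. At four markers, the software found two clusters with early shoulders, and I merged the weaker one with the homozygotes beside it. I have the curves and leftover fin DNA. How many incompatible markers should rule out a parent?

Primers cover most of a product this short, so any unknown neighbouring variant probably lies under one. Even at the 5' end, a mismatch can delay copying of that chromosome, making a heterozygote resemble the homozygote of the well-matched allele. Your merged clusters could therefore exclude true parents. Settle them before choosing a threshold.

1. Undo the merges, and inspect normalised and derivative curves at every marker for extra heterozygote shapes.
2. Rerun the odd fish to exclude loading errors, leaving persistent cases uncalled.
3. For each suspect marker, sequence roughly 500 bp from one odd heterozygote, one ordinary heterozygote and one homozygote. Use outside primers, since the short product only carries your own primer sequences at those sites.
4. Wherever a primer site varies, substitute a spare marker, or move the primer and revalidate.
5. Check retained markers with replicates and by sequencing fish from each cluster, including apparent homozygotes, which could conceal complete dropout.

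Support for the 5' effect is thin, so let the sequences establish whether your primer sites vary. Then set your exclusion threshold from the validated panel's error rate.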